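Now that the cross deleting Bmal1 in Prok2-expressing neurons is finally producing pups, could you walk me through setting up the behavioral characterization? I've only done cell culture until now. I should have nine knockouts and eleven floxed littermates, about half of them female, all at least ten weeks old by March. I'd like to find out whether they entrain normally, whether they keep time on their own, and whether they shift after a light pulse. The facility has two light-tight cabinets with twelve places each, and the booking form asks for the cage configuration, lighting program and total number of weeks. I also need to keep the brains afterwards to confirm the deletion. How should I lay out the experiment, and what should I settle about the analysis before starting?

Book both cabinets for 13 weeks, with mice singly housed with wheels and infrared motion sensors, balancing genotype and sex across cabinets and shelves. Record in 1-minute bins.

Run three weeks of 12:12 at about 100 lux, discarding the first as acclimation. Advance the cycle six hours and allow two weeks for re-entrainment, then give four weeks of constant darkness. Next, give a 15 to 30 minute light pulse at CT16, four circadian hours after each mouse's predicted activity onset, and record two more weeks. Pulse cages individually outside the cabinet. Finish with two weeks of 12:12. If knockouts lack clear onsets, re-entrain everyone, pulse at ZT16 and release into darkness, though arrhythmic mice won't give measurable shifts.

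Prespecify onset relative to lights-off, daytime activity, days to re-entrain, periodogram period and amplitude over the first and last 10 days of pre-pulse darkness, and your arrhythmicity criterion. Mice lacking Bmal1 in AVP neurons can lose wheel rhythms after two or three weeks of darkness, yet usually keep weak home-cage rhythms. That may not hold across labs or for Prok2, so check both readouts in each window before calling a mouse arrhythmic. Measure shifts from lines fitted to onsets before and after, skipping two transient days. Score blind and include sex as a covariate, since you have too few for separate comparisons.

Perfuse at one zeitgeber time with 4% PFA, and pair BMAL1 staining with Prok2 in situ around midday. Prok2 is clock-controlled and may vanish in knockouts, so also count BMAL1-positive SCN cells overall.

Test for light leaks beforehand, and do checks at irregular times using infrared viewers, avoiding cage changes near the pulse.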